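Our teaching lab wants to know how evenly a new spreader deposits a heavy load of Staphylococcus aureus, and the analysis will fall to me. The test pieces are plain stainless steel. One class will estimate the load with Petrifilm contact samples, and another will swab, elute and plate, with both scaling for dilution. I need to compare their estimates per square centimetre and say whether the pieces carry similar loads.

Ordinarily I would compare the estimates directly, and the flaw in that habit appears on copper. There, some strains of this species give contact counts hundreds of times higher than swab counts, and the methods must be reported apart. These pieces, though, are plain steel carrying heavy loads, which is where the two methods nearly agree. I have no reason to add a special correction or redesign the exercise. I will convert both sets to log10 colony-forming units per square centimetre, note how each was sampled, and compare them as planned.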